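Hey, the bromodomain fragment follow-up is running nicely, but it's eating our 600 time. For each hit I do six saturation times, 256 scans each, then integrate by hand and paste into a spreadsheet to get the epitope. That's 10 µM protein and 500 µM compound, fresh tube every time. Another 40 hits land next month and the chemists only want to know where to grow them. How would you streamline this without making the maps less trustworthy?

I'd cut to two saturation times, about 0.75 and 2 s, and script the analysis. Use the short point for the map, since it limits relaxation bias, and the long one to confirm weak signals. Keeping 256 scans cuts acquisition to roughly a third.

Test this on your existing data first. Compare the nearest short point with the full initial-slope maps and ask whether you'd recommend the same growth position. If it's too noisy, spend some of the savings on more scans. Keep full curves for ambiguous hits and one representative of each series going into synthesis.

Keep the fresh tubes and current concentrations, and queue them from one protein batch with a known binder as a control. Bromodomains are small and transfer saturation inefficiently, so try 283 to 288 K, which may save scans. A quick compound-only STD catches direct irradiation and aggregation.

Define integration regions once on each reference spectrum, then have a TopSpin, Mnova or nmrglue script apply them to the difference and export normalized values with noise-based errors. Have it also flag peaks that broaden severely and selectively relative to the compound-only reference, since a buried proton can lose its STD through exchange and pass for a growth position. This may be rare with weak fragments, but read any flagged hit qualitatively, treating those protons as probable contacts.

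Give the chemists structures marked as strong, medium, weak or undetermined. Weak protons that stay sharp suggest room to grow, but a flat map is uninformative on such small molecules. For priority hits, confirm the site by competition with a known acetyl-lysine pocket ligand, and get a crystal structure if you can.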